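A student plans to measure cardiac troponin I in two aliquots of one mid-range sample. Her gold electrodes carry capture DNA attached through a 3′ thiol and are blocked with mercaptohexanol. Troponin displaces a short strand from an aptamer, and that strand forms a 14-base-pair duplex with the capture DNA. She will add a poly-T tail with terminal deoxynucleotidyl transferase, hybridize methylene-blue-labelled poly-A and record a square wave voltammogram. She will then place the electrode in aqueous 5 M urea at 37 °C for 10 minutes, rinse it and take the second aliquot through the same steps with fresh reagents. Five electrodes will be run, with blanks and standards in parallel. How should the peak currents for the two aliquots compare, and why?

The two peak currents should be about the same, within ordinary measurement scatter, and both should lie above the blank and correspond to the same mid-range concentration.

Equal troponin concentrations displace equal amounts of the short strand. With fresh reagents and the same incubation times, similar amounts are captured, tailed and labelled with methylene blue.

Reuse would upset this if the wash left labelled DNA behind, raising the second reading, or stripped capture DNA, lowering it. Consider what holds the label in place. The capture strand's 3′ end is occupied by the thiol linkage, so the transferase cannot extend it. The poly-T tail grows on the displaced strand, and the whole labelled assembly is therefore anchored by just 14 base pairs. Such a short duplex melts readily in 5 M urea at 37 °C without added salt, and the rinse carries away the strand, its tail and the poly-A together. It does not matter whether the longer A–T duplex also melts.

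Urea does not cleave DNA or gold–sulfur bonds under these conditions, so one ten-minute wash should leave the capture strands and mercaptohexanol essentially intact. The second aliquot thus meets a regenerated surface, and across the five electrodes the ratio of second to first peak current should be close to one.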